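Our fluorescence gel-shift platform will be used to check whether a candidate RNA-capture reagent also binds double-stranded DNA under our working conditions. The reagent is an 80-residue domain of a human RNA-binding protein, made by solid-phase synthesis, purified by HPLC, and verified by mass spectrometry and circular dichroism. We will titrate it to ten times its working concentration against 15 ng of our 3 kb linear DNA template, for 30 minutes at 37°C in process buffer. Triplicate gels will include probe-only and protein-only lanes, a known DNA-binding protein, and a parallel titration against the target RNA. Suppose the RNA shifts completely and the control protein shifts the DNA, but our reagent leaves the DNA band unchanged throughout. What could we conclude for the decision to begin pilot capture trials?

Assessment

An unchanged DNA band is informative only if the reagent was active, so was it? Mass spectrometry and circular dichroism support its identity and folding, and the complete RNA shift shows that it works in process buffer. Thirty minutes should also be ample for a small domain to bind. I can dismiss inactive protein.

Could there be too much DNA for binding to show? Fifteen nanograms of a 3 kb duplex is about eight femtomoles, below nanomolar in an ordinary reaction volume. A tenfold working concentration probably supplies plenty of protein per template, so that seems unlikely too.

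What would a bound molecule look like, though? The DNA weighs about two million daltons and the domain about nine thousand. One bound domain adds under half a percent to the mass and barely alters six thousand negative charges. Heavy coating should show, but a few bound copies could migrate with free DNA. The control protein may be larger or bind many sites, so its shift does not establish that sensitivity. Nor must complexes stay intact after loading. As DNA moves away from free protein, short-lived complexes can separate with little chance of reforming.

Would such sparse or fleeting binding matter for capture? Fleeting contacts would mostly disappear during washing, so they worry me less. However, a single stable contact could retain an entire template, and if the reagent is immobilised, neighbouring domains could hold the same long molecule together. Binding too slight to move the band could therefore still carry DNA into the product.

The result supports beginning pilot capture trials, but it only argues against extensive, stable coating of this template. I am confident that the gel could miss a few bound domains, though I have no positive reason to think they are there. To cover that risk, measure template carryover by qPCR in the first pilot, alongside a capture without reagent, before describing the reagent as free of DNA binding.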